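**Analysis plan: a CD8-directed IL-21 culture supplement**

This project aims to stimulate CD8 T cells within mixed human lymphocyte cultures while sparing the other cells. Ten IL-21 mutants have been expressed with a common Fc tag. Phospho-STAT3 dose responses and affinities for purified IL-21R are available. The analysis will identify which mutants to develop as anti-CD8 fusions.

**Selection.** The deciding measurement will be binding to cells carrying both IL-21R and the common gamma chain. Potency and single-chain affinity cannot establish that cell capture, which an antibody can replace, has been lost. Mutants without anti-CD8 will be titrated by flow cytometry from 10 pM to 1 µM, adjusted to saturate wild type. Fc signals will be corrected using receptor-negative cells and confirmed on activated T cells. Priority goes to very poor binders that retain high-dose signaling.

**Rescue.** We will report EC50(irrelevant-antibody fusion) / EC50(anti-CD8 fusion), using dilutions covering wild-type and untargeted potency. The advantage must disappear on CD8-negative reporters and decrease with free blocking antibody.

**Cell selectivity.** Labeled CD8-positive and unlabeled CD8-knockout activated T cells will be mixed equally. At 30 minutes, targeting should increase phospho-STAT3 over the control fusion only in labeled cells. Calibration beads and saturating antibodies will show whether reporters and cultured lymphocytes have similar antigen-to-receptor ratios.

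**Uncertainty.** The selection rule derives from a few IL-12 constructs and may not transfer. One weak mutant with preserved cell binding, if available, will also be fused to check it.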